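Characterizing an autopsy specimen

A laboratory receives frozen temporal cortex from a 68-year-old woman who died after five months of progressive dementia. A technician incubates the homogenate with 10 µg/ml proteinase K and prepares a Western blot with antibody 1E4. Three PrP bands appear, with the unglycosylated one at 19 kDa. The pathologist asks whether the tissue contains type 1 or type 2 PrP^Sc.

Repeat the digestion over a range of concentrations, and take the type from the band that remains above 25 µg/ml. Until then, report the size, antibody and conditions with the type undetermined. Although 19 kDa conventionally signifies type 2, underdigested type 1 can appear at that position with 1E4, as can protease-sensitive abnormal PrP. Too little enzyme can thus lower the apparent size.

Expose matched portions to 0, 5, 10, 25, 50 and 100 µg/ml for one hour at 37 °C. Include references of both types and non-CJD brain, and develop duplicate blots with 1E4 and 3F4. Interpret only doses, generally 50 µg/ml upward, at which the references have their proper sizes and non-CJD signal is gone.

Persistence at 19 kDa with both antibodies supports type 2. Replacement by 21 kDa supports type 1, and a mixture is suspected only if both bands endure. Fading near 25 µg/ml with a negative 3F4 blot leaves the case untyped and calls for further tests, such as immunohistochemistry and PRNP sequencing.

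Because the shift is documented in very few brains, each laboratory should confirm the thresholds with its own references.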